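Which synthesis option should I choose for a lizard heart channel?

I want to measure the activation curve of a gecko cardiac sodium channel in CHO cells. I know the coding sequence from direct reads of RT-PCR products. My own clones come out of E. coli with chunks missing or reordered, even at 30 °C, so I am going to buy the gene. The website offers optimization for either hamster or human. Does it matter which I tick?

Tick neither. Both target expression, and a channel gene that rearranges can go on doing so after either treatment. Upload your own design, made as different from the gecko DNA as possible. Use the most dissimilar synonymous codon at every position, then remove any resulting repeats, promoter-like motifs, GC extremes or runs of rare codons. Check that it encodes exactly the same protein and have it made as submitted. Support for this is limited to frog muscle channels, so sequence your entire plasmid after regrowing it to see whether it holds.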